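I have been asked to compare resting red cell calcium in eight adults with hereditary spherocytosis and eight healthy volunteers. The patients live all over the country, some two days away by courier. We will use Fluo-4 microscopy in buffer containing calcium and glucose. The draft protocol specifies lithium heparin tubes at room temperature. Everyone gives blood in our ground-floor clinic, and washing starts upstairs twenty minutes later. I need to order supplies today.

These cells spend only twenty minutes in the tube, so the patients' addresses are irrelevant.

I would worry if the blood itself traveled for one to three days. Warm cells in heparin then use up glucose, lose ATP and become leaky to calcium, which raises their apparent resting level. For that job I would choose citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Since the evidence is thin and laboratories report mixed results, I would also check stored aliquots against each donor's fresh reading.

Twenty minutes is far too short to exhaust the fuel, and fresh cells give similar baselines from heparin, EDTA and CPDA. I will order the heparin tubes as drafted.

At the bench, I will wash promptly, load Fluo-4 in our usual buffer and image at a fixed time after the signal settles. Patients and volunteers will get the same loading conditions and microscope settings. I will subtract background, summarize the cells for each donor and compare the groups in relative fluorescence units.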